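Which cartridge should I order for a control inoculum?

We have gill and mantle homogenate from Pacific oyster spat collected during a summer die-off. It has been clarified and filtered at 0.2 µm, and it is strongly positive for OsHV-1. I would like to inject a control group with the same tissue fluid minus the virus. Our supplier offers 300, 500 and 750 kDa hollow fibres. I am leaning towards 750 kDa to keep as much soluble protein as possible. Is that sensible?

Most people would look up the virion diameter, see that it exceeds the nominal pore size and buy the 750. However, that membrane can pass about 5% of OsHV-1, including infectious particles. With heavily infected tissue, a twentieth of the dose can still saturate mortality, so your controls could die about as readily as spat given unfiltered inoculum.

Start with 500 kDa, and accept it only after checking what comes through:

1. Concentrate about 10 ml tenfold, then restore both fractions to 10 ml with virus-free seawater.
2. Run qPCR and multiply copies per µl by the µl injected to obtain each animal's dose.
3. Compare survival of susceptible spat given permeate, retentate, feed or seawater.
4. If the permeate remains infectious, refilter it or move to 300 kDa, which will probably cost you more protein.

You want permeate survival to match seawater survival while the feed kills. Support for 500 kDa is limited and concerns feed already depleted of virus, so test your own homogenate. Even full survival does not prove that virus is absent.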